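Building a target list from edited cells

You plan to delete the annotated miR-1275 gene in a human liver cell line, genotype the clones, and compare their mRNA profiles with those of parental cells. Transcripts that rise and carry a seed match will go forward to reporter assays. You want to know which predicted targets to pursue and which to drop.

An unchanged transcript says little if the microRNA is still present. miR-1275 matches both chromosome 6 and transcribed ribosomal repeats largely absent from older references. The repeats' contribution is disputed, with results varying by laboratory. In MCF-7 cells, deleting the annotated gene suffices to erase the RT-qPCR signal.

List candidate sources using hs1, then assay mature miR-1275 in your parental line and two or more sequence-verified clones, with spike-in and blank controls. If much remains, postpone dropping targets and investigate the candidates. If a clear parental signal falls to blank, build the list.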